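When is an exception merely a mistake? Genotyping single nuclei from amplified RNA can reveal too many mutants, even in cell types that should have none. Copying artifacts and misread cell labels are possible culprits, and strong read support does not exclude the false calls.

Malaria researchers meet something similar when they label genes essential because they cannot disrupt them. The procedure sometimes fails on dispensable genes too, and where those predominate, failures can outnumber real requirements. In both fields, errors on plentiful ordinary cases fill the interesting category.

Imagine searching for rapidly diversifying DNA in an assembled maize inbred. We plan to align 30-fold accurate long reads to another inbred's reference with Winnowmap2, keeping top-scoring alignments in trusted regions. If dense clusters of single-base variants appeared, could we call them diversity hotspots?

Here too, anything discordant becomes a finding. The ordinary cases are reads from repeats, and the error is placing those absent from the reference onto their relatives. They can land in trusted regions with maximum confidence, creating false hotspots and costing more accuracy than extra chromosome sets do.

Repeat-aware software is no safeguard. Although Winnowmap2 equals minimap2 in humans, limited evidence puts its small-variant accuracy lower in divergent plants. Start with minimap2, and simulate reads from the inbred's assembly at 10-fold and 30-fold coverage. Call variants again using only reads drawn mostly from regions matching the reference one-to-one. Clusters caused by misplaced reads should fade, while real ones should also appear in the aligned assembly.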